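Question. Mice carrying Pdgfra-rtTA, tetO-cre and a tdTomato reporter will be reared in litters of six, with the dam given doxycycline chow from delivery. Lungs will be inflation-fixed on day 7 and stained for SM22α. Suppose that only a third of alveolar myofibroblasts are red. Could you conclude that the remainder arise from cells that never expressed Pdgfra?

Model answer. The inference assigns an origin to cells because they lack a label. Whenever marking is incomplete, the members that it misses get credited to some other group. In developing mouse cortex, for example, small tracer injections into descending pathways miss the earliest-born neurons, and assigning all untraced cells to the other projection class can reverse the apparent birth order.

Here the unmarked myofibroblasts may simply descend from Pdgfra cells that saw too little drug. The lineage would be undercounted and a second source invented, so the conclusion does not follow.

Feeding the dam alone reportedly labels newborns poorly, probably because milk carries too little doxycycline, although the shortfall has not been quantified. Repeat the experiment, injecting each pup intraperitoneally with 100 mg/kg on the day of birth and keeping the dam on 625 mg/kg chow until day 7. Before interpreting any unlabelled myofibroblasts, measure the fraction of PDGFRα-positive cells that are red.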